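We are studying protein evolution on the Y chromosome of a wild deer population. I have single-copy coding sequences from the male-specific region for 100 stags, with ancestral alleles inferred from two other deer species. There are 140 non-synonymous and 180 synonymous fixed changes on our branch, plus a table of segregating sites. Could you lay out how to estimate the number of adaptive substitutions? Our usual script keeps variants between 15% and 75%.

Let the data decide whether that upper cutoff stays. This region does not recombine, so a sweep can fix weakly harmful mutations along with the favoured one. High-frequency polymorphisms record this weakened constraint, and removing them tends to credit hitchhikers to adaptation. However, competing beneficial mutations also linger at high frequency, and including those lowers the estimate.

1. **Build the spectra.** Count the non-synonymous and synonymous derived variants found in exactly i stags, pA(i) and pS(i).
2. **Form classes.** Low is i = 1–14, medium is 15–75 and high is 76–99.
3. **Summarise each class.** Calculate R = ΣpA/(ΣpS + 1). Calculate WA and WS as the means of i × pA(i) and i × pS(i), including every i with no variants.
4. **Compute the diagnostics.**
   - D1 = R(low) − R(medium)
   - D2 = WA(medium) − WA(high)
   - D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms)
5. **Bootstrap entire Y haplotypes.** Use percentile intervals for D1 and bias-corrected accelerated intervals for the others.
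6. **Estimate twice.** Evaluate a = 140 − 180 × R for i = 15–75 and i = 15–99. Each 0.05 error in R moves your answer by nine substitutions.
7. **Choose the window.**
   - If D1 is clearly positive and the narrow estimate is positive, hitchhiking is likely, so use 15–99. D1 alone shows only susceptibility. Values well above 0.5 are suggestive, though that threshold is uncalibrated. If D3 is also large, widening has a less certain advantage.
   - If D1 is near zero, D2 negative and D3 positive, clonal interference dominates, so use 15–75.
   - If D2 is strongly negative and D3 zero or negative, background selection dominates regardless of D1. Both estimates may be much too low. Consider asymptotic McDonald–Kreitman extrapolation, which corrects for deleterious but not beneficial polymorphisms.
8. **Report both estimates with their counts.**

Support comes from simulations of short, fully linked sequences, without synonymous selection or demographic change. Check your herd's history, because a bottleneck might resemble clonal interference.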